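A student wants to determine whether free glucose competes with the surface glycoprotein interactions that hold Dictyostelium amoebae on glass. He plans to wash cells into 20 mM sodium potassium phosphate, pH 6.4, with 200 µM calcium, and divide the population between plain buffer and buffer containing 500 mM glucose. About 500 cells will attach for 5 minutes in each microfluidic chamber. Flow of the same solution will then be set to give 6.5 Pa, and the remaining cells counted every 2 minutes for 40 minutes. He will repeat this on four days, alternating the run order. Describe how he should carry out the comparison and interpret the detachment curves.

The first thing to work out is what the glucose does to the solution. His buffer is roughly 50 mOsm, and 500 mM glucose raises that about tenfold. For Dictyostelium, this is a severe hyperosmotic shock. Within minutes the cells lose much of their volume, round up, reorganise their actin and myosin cortex, and stop extending pseudopods. That happens during his five-minute attachment period, so he would be comparing shrunken, poorly spread cells with normal ones. Contact area and active spreading strongly affect resistance to shear, so this could match or exceed any competition effect.

Viscosity also rises, by roughly a quarter to a third. Using the same flow rate would give about 8 Pa in glucose, but setting 6.5 Pa separately with each solution's viscosity removes that problem.

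As planned, he will most likely see poorer attachment and faster loss in glucose, although shrinkage also reduces drag and could offset some of this. Neither a difference nor its absence would tell him whether glucose competes with glycoproteins. Alternating the run order will not help with that.

He should instead use a lower series, such as 10, 25 and 50 mM, where osmotic effects are much milder. Each dose needs an equally osmotic control, ideally both sorbitol and a chemically different solute, since a polyol might itself compete. He should let all cells attach in plain buffer, switch solutions, and check that cell shape and spread area remain comparable. He can then plot the fraction remaining against the pre-flow count and compare detachment rates and plateaus within each day. Faster loss in glucose than in the matched controls, with normal morphology, would support direct interference, though identifying glycoproteins as the target needs a separate test. The 500 mM condition is useful only as an osmotic shock control.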